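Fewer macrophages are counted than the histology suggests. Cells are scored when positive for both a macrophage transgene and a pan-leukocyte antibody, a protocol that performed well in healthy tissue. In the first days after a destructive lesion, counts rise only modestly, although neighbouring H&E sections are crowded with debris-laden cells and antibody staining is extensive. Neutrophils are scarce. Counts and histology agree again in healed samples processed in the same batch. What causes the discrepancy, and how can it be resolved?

Most likely, the macrophages are present but fail the double-positive rule because the transgene is weak or off. Activated cells may downregulate it, and new recruits may be slow to express it. This can happen with mpeg1 reporters in acutely lesioned zebrafish retina, so good labelling in healthy tissue is no guarantee. Extensive antibody staining with few neutrophils supports this, while the healed samples argue against a processing fault.

Rescore the existing images, counting every intact nucleus surrounded by antibody-positive cytoplasm, whatever its reporter status. The transgene-negative fraction should peak early and disappear with healing. At each time point, check identity with H&E and a neutrophil marker such as Mpx. If macrophage morphology dominates and neutrophils are rare, this count approximates macrophages, including any microglia. An independent marker, such as mfap4 in situ hybridisation in zebrafish, adds confidence. Antibody amplification of the reporter may not close the gap. Report total leukocytes and double-positive cells separately.

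If nearly all cells prove double-positive, crowded cells are probably being merged, so count nuclei in confocal stacks. Include a no-primary control, since ingested debris autofluoresces.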